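An ability that is called on only under strain can seem absent when life is easy. In the fungus *Trichoderma reesei*, variants with improved protein processing can look just like their parent as young germlings, yet stand out after three days of induced enzyme production. Processing probably limits output only once secretion is heavy.

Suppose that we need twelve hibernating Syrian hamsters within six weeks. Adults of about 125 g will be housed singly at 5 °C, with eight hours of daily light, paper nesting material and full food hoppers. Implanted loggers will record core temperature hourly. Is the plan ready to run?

Not yet, because it awaits an emergency response while withholding the emergency, which tends to understate what an organism can do. The fed hamster corresponds to the lightly loaded germling, and shortage to heavy secretion. Few animals will hibernate in time, and a capable colony could be judged unsuitable.

Food supply strongly controls onset in this species, and well-fed animals take about three months. With approval for restriction in the cold, feed normally for three weeks, keeping weights at 115–135 g. Then clear the hoards and give 10 g of food on day 21, 5 g on day 22 and 3 g daily thereafter, with water throughout. Expect torpor around day 31, and check breathing daily. Keep the full acclimation, on which sustained cycling appears to depend.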